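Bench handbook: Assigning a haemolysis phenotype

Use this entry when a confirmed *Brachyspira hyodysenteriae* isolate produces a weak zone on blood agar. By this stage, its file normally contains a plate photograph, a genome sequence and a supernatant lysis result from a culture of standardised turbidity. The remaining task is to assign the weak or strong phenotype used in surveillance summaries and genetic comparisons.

1. **Hold the isolate as unresolved if it has only low-density results.** Certain strains show their full activity only once the culture thickens. A faint zone and a reproducibly low early reading can both come from such a strain.

2. **Take two harvests, at OD600 0.25 and 0.55.** This step matters most, because the second harvest gives late activity a chance to appear. Keep within about 0.05 of each target. With a different medium or photometer, establish suitable points from pilot growth curves.

3. **Match a strong reference and a known weak control to each harvest.** Their activity can also change during growth. Use independent cultures to capture biological variation.

4. **Measure supernatant lysis on washed sheep erythrocytes.** Sterile broth sets zero and detergent sets the maximum, so the absorbances give percentage lysis as 100 × (sample − broth)/(detergent − broth). Dilute saturating supernatants, since unequal activities look alike once every cell has lysed.

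5. **Make a separate comparison with the reference at each density.** Averaging would blur a late rise. Correct for multiple testing and judge the shortfall against control variation.

6. **Reserve "weak" for a clear shortfall at both harvests.** An isolate that reaches the reference has demonstrated strong capacity, so record that and flag it as density dependent. Extend sampling if activity is still going up, because 0.55 has not been validated as a cutoff.

7. **Consult the core-genome phylogeny to prioritise retests.** Most known European weak isolates fall in one subclade. Retest apparent exceptions beside a member of it. Never relabel from the tree, as this builds genotype into the phenotype and may hide independent origins.

8. **Pass the flags to whoever analyses the data.** A single mistaken weak call dilutes associations, so results should be checked with flagged isolates removed. Markers shared by one weak lineage may reflect descent alone.

Nobody yet knows how common late activity is or what causes it. Do not infer disease potential from either phenotype.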